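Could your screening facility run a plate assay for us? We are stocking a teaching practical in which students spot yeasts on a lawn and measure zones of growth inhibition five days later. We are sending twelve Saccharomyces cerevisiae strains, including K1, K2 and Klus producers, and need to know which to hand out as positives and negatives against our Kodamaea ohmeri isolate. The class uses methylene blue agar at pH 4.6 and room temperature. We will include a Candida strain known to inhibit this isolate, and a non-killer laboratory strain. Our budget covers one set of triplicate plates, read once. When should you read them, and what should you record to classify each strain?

The result you need is a prediction of what students will see on these plates after five days. That makes the class conditions the ones to copy, including lawn density, spot size and agar depth.

The medium gives me little concern. A pH of 4.6 and ordinary room temperature suit most Saccharomyces killer toxins, although a room much above 25 °C could weaken them. The producer labels are less helpful, because making K1, K2 or Klus does not mean a strain can inhibit Kodamaea. Klus tends to be weak, and all three could be negative on this lawn.

Timing could mislead in either direction. An early halo might be overgrown, while a slow producer might need several days to show anything. That would matter if you were cataloguing every trace of activity, but a halo that has vanished by day five is useless to your students. Reading earlier would therefore answer the wrong question.

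The dye is the likelier source of confusion. Blue cells suggest damage or death, but a blue rim can surround a spot where the lawn has grown right up to the edge. Students measuring inhibition would have nothing to measure. Crowding can also thin the lawn slightly, which your non-killer strain should reveal.

I would read all three plates once, on day five. Record the width of the clear zone in millimetres from the spot edge to the lawn edge, with blue staining noted separately and a photograph of each plate. Hand out as positives the strains with an obvious zone on all three plates, say at least a millimetre, and as negatives those resembling the laboratory strain on all three. Leave out inconsistent and stain-only strains. Accept a plate only if the Candida gives a zone and the laboratory strain does not. I am confident in that timing, but much less sure that any Saccharomyces will qualify, in which case the Candida becomes your class positive.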